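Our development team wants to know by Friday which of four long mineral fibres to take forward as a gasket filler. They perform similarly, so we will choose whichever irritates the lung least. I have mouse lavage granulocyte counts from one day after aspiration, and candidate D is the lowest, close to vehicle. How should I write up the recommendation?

Recommending D today could advance your most damaging fibre. Heavily inflamed lungs can give modest lavage counts, perhaps because cells stay trapped in congested tissue. How often this happens is unknown, so look directly.

Make the choice conditional on histology of unlavaged lungs from all candidates and controls, matching the original dose and timing. Have every lobe graded blind for infiltrates, early granulomas and thickened interstitium. Recommend D as acutely mild only if its lesions are slight too. If they are severe, show both results, leave its position open, and favour a candidate low on both.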